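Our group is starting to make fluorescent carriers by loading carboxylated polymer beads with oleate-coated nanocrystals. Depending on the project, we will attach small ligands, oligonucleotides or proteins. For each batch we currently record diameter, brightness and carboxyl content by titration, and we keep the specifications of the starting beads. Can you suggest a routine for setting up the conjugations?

Your records need one more entry, which is the coupling capacity after loading. These nanocrystals tend to accumulate on the bead exterior, and usable carboxyls can drop to between one-third and two-thirds of the original while the titrated count climbs. Neither titration nor the starting specification captures this. The range may not transfer to your polymer, so assay each batch.

1. Prepare replicate 5 mg samples of loaded and unloaded beads, plus no-EDC and, where relevant, solvent-only controls.
2. Activate for one hour with excess EDC/sulfo-NHS (MES, pH 5).
3. Couple a pyridyl disulfide amine overnight (phosphate, pH 8), raising the dose until the result plateaus.
4. Remove unbound reporter and treat with 4 mM TCEP for 45 minutes.
5. Centrifuge, pool the supernatant with two washes, and measure this bead-free liquid against a blank at 343 nm.
6. Multiply absorbance by pooled millilitres and by 125, then divide by bead milligrams. With a 1 cm path, this gives nmol/mg.

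Use that value for small ligands. For oligonucleotides and proteins, regard it as a ceiling and optimize each input.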